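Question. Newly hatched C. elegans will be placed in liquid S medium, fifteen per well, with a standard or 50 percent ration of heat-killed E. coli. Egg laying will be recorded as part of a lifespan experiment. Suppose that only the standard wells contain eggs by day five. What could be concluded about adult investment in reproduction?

Model answer. A processed diet is being reduced while demand is high. Production stops when any essential ingredient runs short, however much fuel remains. Fly cells overproducing Hedgehog protein, for instance, can seem poor at secreting it when they lack the cholesterol needed to finish it.

Here, heating probably depletes nutrients needed for growth. Eggless wells may hold no adults, so inferring reduced reproductive investment would be premature.

Limited evidence indicates that a twofold dilution of heat-killed bacteria can cause dauer, a larval arrest, although live bacteria allow about thirtyfold. Unless a pilot shows that nearly all larvae mature at 50 percent, raise them on a proven ration, and wash and split them as young adults.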